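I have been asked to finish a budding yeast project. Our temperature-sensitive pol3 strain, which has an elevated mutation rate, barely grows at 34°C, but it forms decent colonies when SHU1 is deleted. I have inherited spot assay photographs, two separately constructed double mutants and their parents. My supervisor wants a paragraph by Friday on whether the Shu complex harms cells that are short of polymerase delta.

Before writing, I need to know whether these cells are still short of polymerase. Many temperature-sensitive proteins are unstable, and anything that brings their level back improves growth. This strain also makes extra mutations while its sickness favors suppressors, possibly even at 25°C. Both constructions faced that selection, and so would a third.

So the blot comes first. I will grow wild type, pol3 and the two photographed isolates at 25°C, shift them to 34°C until Pol3 is depleted in the single mutant, and probe for Pol3 and a loading control.

If the doubles have regained Pol3, Friday's paragraph will say only that rescue is associated with restored protein. I could not yet blame a suppressor, since losing SHU1 might itself raise the level. Sorting that out takes a backcross, SHU1 add-back and sequencing of pol3.

If Pol3 stays low, a suppressor could still be restoring activity or bypassing the defect. I will propose a Shu role once deleting CSM2 also rescues, and the original rescue follows shu1Δ through fresh tetrads and disappears when SHU1 returns.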